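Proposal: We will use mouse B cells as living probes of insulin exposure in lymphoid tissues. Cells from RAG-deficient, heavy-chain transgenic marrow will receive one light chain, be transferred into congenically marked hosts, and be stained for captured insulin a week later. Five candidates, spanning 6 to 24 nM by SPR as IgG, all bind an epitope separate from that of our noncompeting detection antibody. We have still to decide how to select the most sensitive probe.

Review: Masking of captured insulin would ordinarily be the concern, but the detection antibody doesn't compete. My reservation is that the only guide to sensitivity describes a component tested apart from the finished detector. Parts that perform similarly in isolation may sort differently once installed, since the test omits their new surroundings.

In this case, SPR on soluble IgG can misrank the membrane receptors, even for monomeric insulin at matched expression. The observation covers few clones and has no known mechanism. Nevertheless, a probe chosen by that number could shed its insulin during staining, making an exposed tissue appear unexposed.

Please select on intact B cells expressing each candidate, with a nonbinder for background and a Fab stain to match receptor levels. Titrate singly biotinylated mouse insulin from 0.1 nM to 10 µM. Repeat with unlabeled hormone and your detection antibody after brief, uniform washes, normalizing to saturation. Because the probe must keep its cargo through handling, also measure the half-life of labeled insulin in excess competitor. Adopt the receptor with the best occupancy at physiological concentrations and good retention, wherever it stands on the SPR list.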